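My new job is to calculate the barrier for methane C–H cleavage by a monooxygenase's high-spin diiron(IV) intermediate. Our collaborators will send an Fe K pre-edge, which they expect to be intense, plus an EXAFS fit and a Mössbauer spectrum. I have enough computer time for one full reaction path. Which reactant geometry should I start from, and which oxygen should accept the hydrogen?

A large pre-edge area means only that at least one iron is far from centrosymmetric. If I translate that straight into an open core, I could spend my allocation on a terminal oxo that isn't there. An asymmetric closed core bearing terminal hydroxide can reach the same calculated intensity.

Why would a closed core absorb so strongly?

The intensity comes from 3d–4p mixing. Uneven bridges with short, covalent Fe–O bonds might drive the increase, but the short bond to hydroxide may contribute much of it. Their shares are unsettled.

So I'll first optimize that core alongside symmetric closed and open alternatives in the protein, varying bridges and terminal protons. All get the same pre-edge calibration against known complexes, with at least 10% area uncertainty. I'll check their Fe–Fe separations against EXAFS, remembering that models can miss by 0.2 Å. Then I'll simulate Mössbauer spectra from both calculated isomer shifts and the measured quadrupole splitting.

The best joint fit becomes my reactant, and only then will I choose the accepting oxygen.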